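"This protein is unfolded" is the hasty verdict when a nuclear magnetic resonance spectrum shows only flexible segments. But a folded protein can look that way when it clumps, because large particles lose the signals from their rigid cores. Dilution with mild detergent can bring them back.

Similarly, soap-like compounds binding to bacterial surface lipids displace a dye and raise its fluorescence, but at higher doses the glow can fall, probably because mixed clusters trap the dye. Both measurements can sell a concentrated sample short.

Exercise.

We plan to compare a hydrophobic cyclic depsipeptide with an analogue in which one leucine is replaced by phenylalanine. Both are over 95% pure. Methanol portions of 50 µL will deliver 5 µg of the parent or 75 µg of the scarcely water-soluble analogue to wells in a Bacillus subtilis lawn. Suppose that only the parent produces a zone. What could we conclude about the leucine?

Solution. The negative result would rest on a single large dose of a poorly soluble substance, and responses to such substances need not keep rising. The analogue is in the position of the concentrated protein or the excess soap-like compound, and its blank well resembles their lost signal. Calling the leucine essential could mean discarding an active analogue.

We can conclude only that 75 µg fails here. A hydrophobic peptide may inhibit best at 5 µg and not at all at 50 µg, although limited solubility would predict a plateau. Unlike the protein's lost signals, this has no known explanation, so detergent is no established cure.

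First compare both peptides near the parent's best dose. Before calling the analogue inactive, test 0.05, 0.5, 5, 50 and 100 µg at constant volume. Refine any active range in twofold steps, and report its lower limit, peak and upper limit for each compound.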